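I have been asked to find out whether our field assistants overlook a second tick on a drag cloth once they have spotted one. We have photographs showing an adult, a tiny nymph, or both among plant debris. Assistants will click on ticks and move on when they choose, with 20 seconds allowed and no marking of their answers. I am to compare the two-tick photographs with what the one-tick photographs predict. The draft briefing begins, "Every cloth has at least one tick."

That opening has to go. An assistant who has found nothing would know to keep looking, while one who has found the adult could comfortably stop. Lone nymphs would be found more often, pairs would barely benefit, and I would mistake the raised baseline for a larger second-tick deficit. I will write, "A cloth may have zero, one or two ticks," allow finishing without a click, and add some tick-free photographs. I cannot be sure how much wording matters with ticks, so I will check in a pilot that people sometimes quit empty-handed before time expires.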